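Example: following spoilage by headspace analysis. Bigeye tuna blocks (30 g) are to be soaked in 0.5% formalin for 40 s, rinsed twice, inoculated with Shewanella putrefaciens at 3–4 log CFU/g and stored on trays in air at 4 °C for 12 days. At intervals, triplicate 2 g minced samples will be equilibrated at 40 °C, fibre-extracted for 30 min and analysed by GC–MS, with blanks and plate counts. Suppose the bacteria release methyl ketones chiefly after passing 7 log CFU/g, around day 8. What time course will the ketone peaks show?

The formalin deserves a look first, because it does more than reduce the surface flora. It cross-links proteins, reacts with amines and thiols, and could slow your inoculum. However, a 40 second dip followed by two rinses leaves little behind, mostly bound to the outer tissue. It would have to persist in quantity for a week to interfere with ketones, which react slowly with it in the cold anyway. Any growth delay will appear in your counts.

Storage in air lets tuna haem proteins oxidise the fat, and mincing and warming add a little more oxidation. This can produce methyl ketones, but to obscure the bacterial rise it would have to rival their output from more than 10^7 cells per gram. Bigeye muscle is fairly lean, the blocks remain intact until sampling, and oxidation mainly yields aldehydes and alcohols. I would expect a modest, gradual background. Uninoculated, dipped blocks stored alongside would measure it, which empty-vial blanks cannot do.

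Finally, the trays and fibre may contribute small background peaks, and late spoilage volatiles may compete for the fibre coating. Competition could compress the last readings, but it is unlikely to erase a large increase. Ketones escaping from the trays would have a similar effect.

You should see low or slowly creeping ketone peaks through about day 6, a clear rise around day 8 as counts pass 7 log CFU/g, and higher levels on days 10 to 12, possibly levelling off. They will mark established spoilage and give little early warning.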